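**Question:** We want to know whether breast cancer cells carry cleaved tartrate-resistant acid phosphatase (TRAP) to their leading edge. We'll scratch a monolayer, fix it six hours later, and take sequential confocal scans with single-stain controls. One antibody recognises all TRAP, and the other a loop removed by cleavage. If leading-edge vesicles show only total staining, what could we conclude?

**Best answer:** Most people would ask about bleed-through, but your sequential scans and single-stain controls cover that.

My concern is that you would identify a molecule by one site's failure to bind. A site that is covered gives as little signal as one that is gone. Vaccine researchers meet this when an abundant HIV envelope protein barely stains because a sugar chain shields the antibody's target.

Your vulnerable site is the loop. Any precursor concealing it would be scored as cleaved, and you could report delivery of an enzyme form that isn't there.

In fact, total-positive, loop-negative vesicles occur in breast cancer cells with no detectable cleaved TRAP, possibly because folding or a partner hides the loop. So before naming the isoform, find cells that show precursor but no cleaved form on a reducing blot. Scratch, stain and image them exactly like yours, using at least three independent cultures. If the mismatch appears only alongside cleavage, your reading gains support, and you can confirm it by blotting isolated vesicles. If the control shows it too, leave the isoform unassigned and report TRAP lacking an accessible loop.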